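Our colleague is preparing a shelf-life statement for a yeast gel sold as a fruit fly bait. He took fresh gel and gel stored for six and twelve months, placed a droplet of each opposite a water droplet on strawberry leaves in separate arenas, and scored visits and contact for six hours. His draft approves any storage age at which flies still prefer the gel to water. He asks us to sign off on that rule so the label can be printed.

The rule could approve a gel whose attractive ingredients have disappeared entirely. An expired bait remains a moist, raised object, and flies can visit and linger at plain agar far more than at water, sometimes about as much as at real bait. The label needs a rerun in which each storage age directly faces a persistent, non-nutritive blank. Topping up the water or keeping only the early observations may not help, because the gap can appear before drying.

1. Dissolve agar in water by heating, leaving out sugar, dye and preservative. Try 1–2%, an unvalidated starting range, and confirm without flies that the droplets resemble the bait in size and stay raised for six hours.
2. Pipette it at the bait's volume, warm but not hot enough to scald the leaf, and allow it to set.
3. Put two droplets in each arena on opposite leaflets, randomise sides, and provide a separate drinker. Keep seasonal morphs apart.
4. Run every age against agar, the ages against one another, and agar against water. The last pairing measures the pull of the blank itself, which needs checking because the supporting evidence is narrow. If old gel dries quickly, consider a water pairing for it too.
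5. Note when droplets dry, and continue scoring those spots, as flies feed on residue.
6. With arenas as replicates, apply a paired test to visits and model contact time separately as arrestment. Give gel-to-agar ratios with confidence intervals, for both the whole run and the period before drying.
7. Keep the pairings separate. Agar may be busy beside water and nearly ignored beside food, so pooled blanks or chained ratios would distort the apparent loss during storage.

If agar beats water and stored gel fails to beat agar, the assay does not support a claim of retained ingredient attraction at that age, although the gel may still stimulate feeding. A nonsignificant difference between old and fresh gel does not prove them equivalent, and any claim about field performance needs field testing.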